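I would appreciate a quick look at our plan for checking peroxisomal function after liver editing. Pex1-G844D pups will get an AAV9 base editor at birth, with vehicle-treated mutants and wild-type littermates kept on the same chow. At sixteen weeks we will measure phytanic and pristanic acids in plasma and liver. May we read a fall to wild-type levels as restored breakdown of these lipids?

Yes. The misleading result in such mice comes from C26:0-LPC, which remains elevated for months while the liver recovers. Your analytes are phytanic and pristanic acids. They derive from the diet, corrected liver breaks them down, and both normalize in plasma and liver.

Keep the chow constant, sample all groups under the same feeding conditions, and assay them together with internal standards. Confirm that the vehicle group is elevated, then read a return to wild-type levels in the edited mice as restored breakdown.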